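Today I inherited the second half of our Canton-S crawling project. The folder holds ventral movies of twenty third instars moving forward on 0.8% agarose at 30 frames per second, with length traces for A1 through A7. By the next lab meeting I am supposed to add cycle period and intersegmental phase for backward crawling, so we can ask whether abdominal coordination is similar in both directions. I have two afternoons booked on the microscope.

Phase estimates need consecutive cycles, and repeating the forward protocol would fill both afternoons with little more than isolated backward steps. Touching the head would buy only a momentary retreat.

So each larva gets a collar made from one filament of dental floss, knotted around the thorax and worn for the whole movie. That should produce runs of 3–10 backward waves. I will place it in front of the A1 denticle band, snug enough to indent the intact cuticle. Since there is no documented tension, the first hour goes to practice: tighter if nothing reverses, looser on a fresh larva if the waves cease.

From straight runs of at least three waves, I will take the period as 1/f, where f is A7's dominant frequency, and obtain phases from each segment's coherence with A7.

Could the collar distort the answer? The abdominal lags it produces are not detectably different from an isolated nervous system's, so comparing coordination is reasonable. Speed is less certain, and my slide will say "constriction-induced backward crawling."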